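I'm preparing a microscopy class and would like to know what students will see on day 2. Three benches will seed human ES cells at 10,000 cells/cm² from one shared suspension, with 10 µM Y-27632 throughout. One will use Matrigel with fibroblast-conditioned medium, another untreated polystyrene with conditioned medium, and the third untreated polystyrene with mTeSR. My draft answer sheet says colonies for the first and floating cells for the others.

Uneven dissociation between benches would be the obvious nuisance, but a shared suspension removes it. Your answer sheet, however, predicts from the surface alone, as though anything added to every dish must be neutral. A common ingredient can interact with the things that vary, enabling a behaviour in one setting and not in another.

The common ingredient here inhibits ROCK. That releases myosin phosphatase from restraint, lowers myosin II activity and weakens junctions. It also permits attachment by an unknown route, probably with help from factors that conditioned medium has and mTeSR lacks. Your sheet would mark the second bench wrong for a correct observation, and students might take their scattered cells for differentiated ones.

The individual outcomes have to be learned, since the pathway alone won't predict them. On Matrigel in conditioned medium, colonies persist at 10 µM. On untreated plastic in conditioned medium, cells attach and self-renew mostly as separate cells. On untreated plastic in mTeSR, they fail to attach.

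Correct the second answer, and have that bench focus on the dish bottom to find compact cells with large nuclei. Prepare a matching dish stained for Oct3/4 and E-cadherin, which should show Oct3/4-positive cells with few lines of E-cadherin between them.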